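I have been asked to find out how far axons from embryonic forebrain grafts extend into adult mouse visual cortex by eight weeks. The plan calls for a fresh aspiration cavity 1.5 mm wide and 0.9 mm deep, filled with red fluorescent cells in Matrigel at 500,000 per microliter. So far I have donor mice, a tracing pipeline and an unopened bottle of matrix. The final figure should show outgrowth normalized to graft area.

Axon counts arise at the end of a chain: cells stay in the hole, populate it, meet the wall and send fibers across. A gap could lower my count however well the neurons grow, and erratic graft area would add noise to my denominator. So the carrier comes first.

My instinct is to use equal parts Matrigel and medium, safely above the 3-4 mg/mL quoted for firm gels. But extra matrix won't protect me. With packed cells in a small cavity, 1:2 and 1:3 are already prone to uneven sizes and gaps at the very border I need axons to cross. I'll start with one volume of Matrigel to four of medium. That is only around 2 mg/mL, yet it should set, perhaps because the walls and cells help hold it.

On surgery day I'll log the bottle's protein concentration, make the mix cold and bring the cells to the planned density. The established carrier includes VEGF at 20 ng/mL and methylprednisolone. I don't know what each contributes, so I'll hold both constant. I'll rinse until the bleeding stops, budgeting 5-20 minutes. The hole takes π × 0.75² × 0.9 = 1.59 µL, and I expect to add about half a microliter as the tissue soaks up fluid. The coverslip goes on after 10-30 minutes of gelling. If the mix is runny at ten, I'll keep waiting.

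I shouldn't stake eight weeks on a ratio with modest support and mixed results across labs. First I'll take 1:3, 1:4 and 1:5 grafts to two weeks and look at area, scatter between mice, border contact and cell distribution. Vessel density against the other hemisphere gets its own column, because 1:5 might vascularize better while filling less. Gaps in a graft that set will send me toward a thinner mix. Once I've fixed the ratio, the tracing cohort can begin.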